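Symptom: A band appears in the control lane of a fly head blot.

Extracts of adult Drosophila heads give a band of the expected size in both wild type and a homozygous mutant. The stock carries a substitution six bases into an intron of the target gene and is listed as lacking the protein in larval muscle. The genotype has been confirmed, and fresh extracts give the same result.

Likely cause: The band may be your protein. A weakened splice donor can yield nothing detectable in one tissue while still supplying usable message in another, so replacing the antibody may solve nothing.

Remedy: Blot heads from wild type, this stock and a validated deletion null side by side. If only the deletion lane is empty, the stock retains protein in heads, and you should use the deletion wherever complete absence matters. If all three lanes show the band, suspect cross-reactivity. Until you have checked, assume that the stock makes some protein.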